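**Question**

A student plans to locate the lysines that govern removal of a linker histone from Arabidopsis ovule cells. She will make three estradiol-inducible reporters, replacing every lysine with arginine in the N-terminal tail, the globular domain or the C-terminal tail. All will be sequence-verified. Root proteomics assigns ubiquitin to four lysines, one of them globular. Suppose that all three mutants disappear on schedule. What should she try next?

**Model answer**

Each of these negatives would come from many simultaneous edits, and so would report only their net effect. One edit may prolong a protein's life while the others shorten it, leaving an outcome that looks normal. The added edits might weaken the fold, or alter nearby modifications, but the reason has not been established.

The globular construct is the chief suspect, since this kind of masking is known in that domain of one linker histone. Keeping the positive charge does not make arginine harmless. She might wrongly decide that no individual lysine matters and proceed to a lysine-free protein. That mutant, and any add-backs built on it, would carry the same risk.

She should make fewer substitutions next, because a single change can stabilize a protein even when a block containing it does not. Starting from wild type, she should mutate the four root sites individually and together. The four-site set tests redundancy across domains while changing the fold only once.

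She should also compare old and new mutants with wild type before removal starts, and in cells that normally retain the histone. A faint block would be especially poor evidence against its domain, though a bright one would not clear it. If the four-site mutant persists across independent lines, she should compare the globular single with the three tail changes combined. Persistence in only the single would place the effect in the domain that had seemed negative.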